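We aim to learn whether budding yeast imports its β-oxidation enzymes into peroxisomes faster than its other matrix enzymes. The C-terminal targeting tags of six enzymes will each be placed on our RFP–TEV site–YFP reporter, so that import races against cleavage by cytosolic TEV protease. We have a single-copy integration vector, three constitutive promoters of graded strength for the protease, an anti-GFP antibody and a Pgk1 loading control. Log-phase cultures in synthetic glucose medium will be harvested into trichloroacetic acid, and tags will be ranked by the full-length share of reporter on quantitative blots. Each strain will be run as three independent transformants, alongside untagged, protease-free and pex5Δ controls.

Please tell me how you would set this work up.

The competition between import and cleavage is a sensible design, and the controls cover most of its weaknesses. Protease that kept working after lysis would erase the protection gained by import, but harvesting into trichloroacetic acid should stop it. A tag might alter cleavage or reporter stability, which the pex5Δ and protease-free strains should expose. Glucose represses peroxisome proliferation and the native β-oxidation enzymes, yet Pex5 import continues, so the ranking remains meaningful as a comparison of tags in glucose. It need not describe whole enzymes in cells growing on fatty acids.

The blot also assumes that cutting stops once the reporter is inside, so could the protease follow it there? Peroxisomes import folded proteins with their binding partners, so TEV might enter on its substrate and keep working. Acid harvesting cannot undo cleavage that happened in the living cell. Reasoning only raises this possibility. There is limited experimental evidence that blots can look alike for tags with very different import, although protease entry remains the suggested cause.

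I would therefore rank the tags by where RFP ends up. RFP released in the cytosol has no tag and stays there, whereas RFP released after import remains in the peroxisome. Image live cells by confocal microscopy, locate peroxisomes with YFP, and compare background-subtracted peroxisomal to cytosolic RFP ratios across all six tags. Use one protease level that leaves signal in both compartments. Check that RFP is punctate without protease and diffuse in pex5Δ. Bright RFP puncta alongside little full-length reporter would point to cleavage after import.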